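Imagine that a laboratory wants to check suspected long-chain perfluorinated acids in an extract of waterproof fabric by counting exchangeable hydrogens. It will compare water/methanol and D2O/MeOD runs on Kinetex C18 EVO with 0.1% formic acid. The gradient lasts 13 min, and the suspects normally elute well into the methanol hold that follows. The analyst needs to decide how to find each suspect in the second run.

Why might the usual times fail? In standards and river extract, these acids can elute up to about 10 min earlier in deuterated eluent, as narrower peaks near the gradient's end.

What should be checked first? Compare dodecylbenzenesulfonate in both eluents by unscheduled full scan. Because carryover of the effect to fabric extracts is unproven, also trace the suspects' masses through the whole sample run.

What if the peaks move forward? Start by trying acquisition and matching from 11 min to past the normal times, then fit that window to the observed peaks.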